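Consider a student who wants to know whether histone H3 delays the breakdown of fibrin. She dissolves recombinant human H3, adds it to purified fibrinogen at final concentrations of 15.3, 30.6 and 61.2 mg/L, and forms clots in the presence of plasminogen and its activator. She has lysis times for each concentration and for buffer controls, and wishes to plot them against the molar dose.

The usual conversion divides mg/L by H3's molecular mass of 15.3 kDa, and it overstates the dose whenever much of the protein is something else. That happens with arginine-rich calf thymus histone (type VIII-S), which should be expected to contain mainly H4 and H2 variants. This student, however, used recombinant H3, so no other histones came with it and the ordinary conversion holds. She should plot her lysis times at 1, 2 and 4 µM, compare them with the buffer controls, and attribute a reproducible delay to H3.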